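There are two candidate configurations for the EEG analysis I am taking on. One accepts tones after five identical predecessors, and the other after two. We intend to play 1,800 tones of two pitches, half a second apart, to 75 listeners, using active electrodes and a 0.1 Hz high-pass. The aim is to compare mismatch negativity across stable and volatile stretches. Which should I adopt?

This is a trade between the purity of observations and their number, and the right balance depends on the size of the target. A big effect tolerates sparse sampling. A shift in that effect is smaller and, with the data split between conditions, carries roughly double the error.

Five repeats should establish a firm expectation, and the resulting 50–60 trials per cell sound respectable. Yet with drift left in, they are marginal for a shift between stretches. I would risk reporting no modulation, falsely reassured by a strong overall mismatch.

Arithmetic alone can't tell me whether shorter runs preserve the effect. In this paradigm they do, although the evidence is limited to young men. I will adopt the two-tone configuration throughout, taking changes after at least two identical tones as deviants and third tones as standards. I will tally each cell from the stimulus files and commit to this choice in advance. The five-tone configuration will be a sensitivity check, judged by its effect size and confidence interval alongside the primary result.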